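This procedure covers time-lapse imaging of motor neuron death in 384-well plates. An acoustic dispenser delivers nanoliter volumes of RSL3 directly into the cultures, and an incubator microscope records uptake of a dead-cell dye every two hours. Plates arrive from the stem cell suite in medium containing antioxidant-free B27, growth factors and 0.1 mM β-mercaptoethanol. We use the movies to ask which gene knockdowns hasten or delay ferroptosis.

1. Review every ingredient for thiols and other antioxidants. β-Mercaptoethanol (BME) can keep neurons alive under a direct GPX4 inhibitor, whichever B27 is used, so an uneventful movie need not mean resistance.
2. Before dispensing, gently rinse and refill wells with BME-free medium, and prepare the dye in it. This is the essential step, because nanoliter dosing leaves virtually all the original BME behind.
3. Give matched wells from the same differentiation identical rinses, but restore their BME. Protection has been inconsistent between labs, and these wells establish whether ours has it.
4. Include vehicle wells in each medium, so that injury from withdrawal is not blamed on RSL3.
5. Pilot a twofold series spanning 2 µM to less than 1 nM. At 24 hours, divide live counts by the corresponding vehicle counts and compare EC50s. Select the screening dose without BME, since protection would inflate it.
6. Add 1 µM liproxstatin-1 to companion wells, because dye entry alone does not identify ferroptosis.
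7. If the cultures cannot do without BME, treat survival as inconclusive. For a check that needs no RSL3, maintain GPX4 knockout cells in ferrostatin-1 and image them after withdrawing it.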